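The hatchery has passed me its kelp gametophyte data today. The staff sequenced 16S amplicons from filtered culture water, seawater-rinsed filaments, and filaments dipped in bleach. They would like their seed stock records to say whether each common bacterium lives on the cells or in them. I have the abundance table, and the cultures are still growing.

The usual approach labels whatever bleach depletes as external, but that can misfile internal bacteria, which may sink from around a third of reads to under 5%. Bleach might reach their DNA, or they might have a numerous stage outside the host. Support for this is slim, and kelp may differ, so I need images. I will compare rinsed filaments with the water, record depleted associates as "closely associated, location unresolved," and list their rinsed and bleached percentages. Then I will request confocal imaging with taxon-specific fluorescent probes and antisense controls.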